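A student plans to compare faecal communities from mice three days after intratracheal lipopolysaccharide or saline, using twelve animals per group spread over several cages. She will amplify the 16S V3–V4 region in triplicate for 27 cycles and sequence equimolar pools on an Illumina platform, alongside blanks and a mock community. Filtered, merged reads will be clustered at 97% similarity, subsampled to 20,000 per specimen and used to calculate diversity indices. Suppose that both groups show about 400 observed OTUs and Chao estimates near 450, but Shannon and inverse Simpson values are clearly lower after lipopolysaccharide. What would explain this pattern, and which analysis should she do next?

Your student's indices measure different things. Observed OTUs and Chao describe how many taxa are present, while Shannon and especially inverse Simpson also depend on how evenly reads are shared among them.

Following the DNA from faeces onwards, extraction can leave tough cells behind, PCR favours some templates, and 97% clustering merges close relatives. These steps affect both groups alike, and the mock community should expose serious bias. Faeces provide enough template that reagent DNA should be negligible. Equimolar pooling does discard total abundance, so she cannot tell whether some taxa grew or the others declined.

Subsampling then discards reads. Could 20,000 be too few? A taxon at 0.1% still gets about 20 reads, and 400 observed against 450 estimated suggests that only a modest rare tail is missed, although Chao is a lower bound. Even if 100 OTUs were singletons, estimated read coverage would be 99.5%. The missing taxa would need substantial abundance to move Shannon or inverse Simpson, and then they would have been detected. Depth therefore does not explain the pattern.

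The likeliest reading is reduced evenness with similar richness: after lipopolysaccharide, a few taxa take a larger share while the community retains about as many members. She should confirm this with rank-abundance curves or Pielou's evenness, then identify those taxa through family- and genus-level differential abundance analysis, using a compositional method such as ANCOM-BC and accounting for cage. Bray–Curtis ordination with PERMANOVA would test the overall shift, and total 16S qPCR per gram would distinguish expansion from loss.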